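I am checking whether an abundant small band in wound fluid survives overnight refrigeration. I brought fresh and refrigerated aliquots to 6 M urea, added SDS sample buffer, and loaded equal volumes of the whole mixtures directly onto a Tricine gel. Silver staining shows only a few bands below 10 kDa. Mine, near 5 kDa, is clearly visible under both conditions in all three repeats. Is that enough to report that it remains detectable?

Yes, you can report that. Sparse patterns need a second extraction when wound fluid has been ultrafiltered in urea alone, since peptides are lost on the way into the filtrate. You loaded the whole mixtures directly, so there was no filtration step at which that loss could occur. There is no reason to repeat the work with RapiGest or trifluoroacetic acid. Show the paired lanes with their size marker, state the loading volume, and say that a band near 5 kDa remained detectable after overnight refrigeration in every repeat.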